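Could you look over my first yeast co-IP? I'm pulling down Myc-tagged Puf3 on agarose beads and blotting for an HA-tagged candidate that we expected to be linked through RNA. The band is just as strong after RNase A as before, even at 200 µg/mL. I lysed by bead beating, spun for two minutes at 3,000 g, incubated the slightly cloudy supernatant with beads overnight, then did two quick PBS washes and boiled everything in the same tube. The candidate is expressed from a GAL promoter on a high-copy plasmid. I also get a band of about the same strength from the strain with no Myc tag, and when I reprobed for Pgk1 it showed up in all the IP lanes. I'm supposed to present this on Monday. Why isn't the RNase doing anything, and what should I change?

Your RNase may be working fine. The equally strong band without the Myc tag, together with Pgk1 in every IP, means you are seeing nonspecific carryover, which would hide any real interaction.

I would change these things:

1. Clear the lysate at 16,000 to 20,000 g for 15 minutes at 4°C, repeating if cloudy. Debris settling with the beads is your likeliest problem.
2. Bind for one to two hours, since overnight incubation encourages aggregation.
3. Wash four or five times with 1 mL of 50 mM Tris pH 7.5, 150 mM NaCl and 0.1% NP-40. Move the beads to a fresh tube before boiling to leave behind protein stuck to the plastic.
4. Shorten galactose induction to one or two hours. Longer term, tag the candidate at its own locus.

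Run tagged and untagged strains, splitting each washed IP for mock treatment or 50 µg/mL RNase A for 20 minutes at room temperature, then wash again. Interpret the RNase result only once Puf3 is recovered, Pgk1 is gone and the untagged lane is nearly blank. If background persists, try 300 mM NaCl or magnetic beads.

With cultures ready, this takes about two days. Otherwise, show Monday's audience the blot as a pilot in which your controls caught background, leaving the interaction and its RNA dependence unresolved.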